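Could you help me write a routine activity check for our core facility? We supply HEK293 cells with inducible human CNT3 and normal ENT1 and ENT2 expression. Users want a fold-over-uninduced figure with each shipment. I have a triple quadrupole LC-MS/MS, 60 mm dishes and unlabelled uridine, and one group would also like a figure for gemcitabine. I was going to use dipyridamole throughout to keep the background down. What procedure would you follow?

Choose the inhibitor separately for each substrate, using measured ratios. With uridine, dipyridamole can roughly double the induced signal yet raise the control about fourfold, making good cells look worse. Your instrument also sees the cells' own uridine, which may be trapped when both ENTs are blocked, although that mechanism is unproven.

1. Make buffer with 125 mM NaCl, 25 mM HEPES-NaOH (pH 7.4), 5.6 mM glucose, 4.8 mM KCl and 1.2 mM each of KH₂PO₄, CaCl₂ and MgSO₄.
2. Grow induced and uninduced cells on polyornithine-coated dishes. Allow triplicates for three conditions: no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR) and 5 µM dipyridamole. Add substrate-free blanks for every condition and parallel dishes for protein.
3. Equilibrate the cells in 4 mL buffer at 37 °C for at least 20 minutes.
4. Switch to 2 mL warm buffer containing 10 µM uridine and the assigned inhibitor for 10 minutes. Leave uridine out of the blanks.
5. Wash four times with 4 mL ice-cold buffer, lyse in 1 mL methanol and quantify in pmol/min/mg protein.
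6. Inspect the blanks. An inhibitor that raises them is probably retaining endogenous uridine. Do not subtract them for the ratio, because they can be half the control signal and the remainder is unstable.
7. Select the highest induced/uninduced ratio, even if another condition gives a larger difference. Expect NBMPR to do well, with no inhibitor close behind.
8. Repeat the comparison with 1 µM gemcitabine for 5 minutes. Its blanks should be negligible, and dipyridamole may well come out best.

If users want transport quantified, report clearance as (induced rate − uninduced rate)/substrate concentration, within the linear period of uptake. These expectations rest on limited evidence from one cell system, so set your shipping thresholds from your own known-good batches.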